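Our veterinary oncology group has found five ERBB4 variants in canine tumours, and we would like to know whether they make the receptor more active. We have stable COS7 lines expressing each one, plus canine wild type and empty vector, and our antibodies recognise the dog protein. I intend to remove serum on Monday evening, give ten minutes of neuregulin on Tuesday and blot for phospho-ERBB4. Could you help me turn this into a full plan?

Compare the receptors after several days of deprivation, choosing the duration with a known activating variant. Your Tuesday blot could give useful positives, but an activating variant can look just like wild type after one night of starvation and a short pulse.

1. Thaw early-passage cells and confirm expression. Wild-type ERBB4 can fade during months of culture despite antibiotic selection.
2. Add human S303F, a known activating variant, with human wild type as its comparator. Deprive this pair of serum and sample daily. Around four days is a reasonable starting point in COS7, but the evidence is thin and may not carry over to the dog receptor. Choose a day when the pair separates clearly and the cells remain healthy.
3. Plate all lines in complete medium, leaving room for growth. The next day, day 0, wash and withdraw serum.
4. Maintain each line with and without 50 ng/mL neuregulin-1β from day 0, feeding all wells on one schedule.
5. On the chosen day, blot for phospho-ERBB4, total ERBB4 and a loading control. Divide each phospho/total ratio by that of the same species' wild type in the same medium. Report total receptor too, since deprivation can alter it. Phosphorylated EGFR, ERBB2, ERBB3, AKT and ERK provide supporting evidence.
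6. In parallel, seed 2,000 cells per well in 96-well plates and apply the same media. Divide final viability by day 0 viability, then normalise to wild type.

Call a variant activating if its phosphorylation reproducibly exceeds wild type, ideally with increased growth. Include the human pair every time, because negatives tell you nothing when that pair fails to separate. Retest the remaining negatives in another model, such as Ba/F3 cells without IL3, since variants often score in only one background. Anything tested solely by the short pulse and found to match wild type stays undetermined.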